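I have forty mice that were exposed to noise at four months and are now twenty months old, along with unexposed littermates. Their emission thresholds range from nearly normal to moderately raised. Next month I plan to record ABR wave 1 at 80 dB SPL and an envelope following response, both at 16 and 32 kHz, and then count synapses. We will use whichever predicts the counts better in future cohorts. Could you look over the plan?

Add wave 1 at 60 dB SPL, and make it your priority. So long after exposure, your mice probably have broad synapse loss, for which the quieter tone is more predictive even when outer hair cell function differs among ears. Staying at 80 costs around half a synapse per hair cell in accuracy. That could hand the envelope following response a win where 60 would give a tie.

First try your most impaired animals, and increase the sweeps if the peak is hard to see. Then collect 60, 70 and 80 in everyone. Regress counts on amplitude at each level separately, matching frequencies, since collapsing levels into a slope gains nothing. Include emission threshold in the envelope model, though wave 1 hardly needs it.

Judge the models by root-mean-square error under repeated ten-fold cross-validation, holding out whole mice and picking the level from training data only. Include intercept-only and emissions-only baselines. This also checks whether 60 suits your colony, which matters because it has not been established across strains.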